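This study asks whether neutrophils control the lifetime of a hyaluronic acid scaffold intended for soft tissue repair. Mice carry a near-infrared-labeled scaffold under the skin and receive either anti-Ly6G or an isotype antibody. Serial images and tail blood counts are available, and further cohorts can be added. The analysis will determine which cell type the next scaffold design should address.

Depletion has been measured only in blood, whereas degradation occurs in the scaffold, where a few recruited neutrophils might supply sufficient oxidant. Similar curves will therefore leave their role unresolved.

We will express fluorescence relative to an early baseline and report time to 50% signal and plateau duration. Explants collected early and near the control half-life will be stained for intracellular Ly6G. The residual fraction will equal the depleted count divided by the control count, and no remainder will be presumed negligible.

Attribution will depend chiefly on two added cohorts. One will compare gp91phox-deficient mice with controls of the same sex and background. The other will undergo irradiation and stem cell transplantation, with scaffolds sampled during the plateau and at the onset of loss. Oxidized alginate, which hydrolyzes, should be unaffected by irradiation and will serve as the specificity control.

We will report support for a key neutrophil role if oxidase deficiency blocks degradation and loss resumes as neutrophils return. Macrophage involvement will remain possible because both interventions affect several lineages.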